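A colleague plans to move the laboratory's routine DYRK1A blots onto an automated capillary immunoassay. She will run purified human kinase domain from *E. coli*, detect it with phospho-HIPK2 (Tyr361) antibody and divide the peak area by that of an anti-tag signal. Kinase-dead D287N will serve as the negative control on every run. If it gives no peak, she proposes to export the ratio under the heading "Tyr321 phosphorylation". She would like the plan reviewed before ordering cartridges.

The design can show that the kinase folded into an active form, but it does not justify the heading. D287N has no autophosphorylation at any position. Its trace will be flat whether the antibody recognizes Tyr321 or some other autophosphorylated residue, and more precise peak areas cannot separate those possibilities.

On conventional immunoblots of truncated rat DYRK1A expressed in bacteria at 37 °C, this antibody (PA5-13045, at 1:500) still detects Y321F, a mutant that cannot be phosphorylated at the intended site. The same behavior has not been established for human protein in capillaries, so she should test her own setup before using a residue name.

1. Express wild type, D287N and Y321F in the same construct, strain and conditions. The two mutants answer different questions, and she needs both.
2. Load equal amounts in one run, checking them with the tag signal.
3. Compare the Y321F phospho-antibody peak with the D287N background. This is the comparison that matters most. If Y321F is higher, treat the antibody as not site-specific.
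4. If Y321F falls to background, check that it still autophosphorylates elsewhere, for instance with a general phosphotyrosine antibody. DYRK1A needs Tyr321 phosphorylation for full activity, so a missing peak could simply reflect a weaker enzyme. The loss supports specificity only when other phosphorylation remains.
5. Do not subtract a Y321F peak from the wild-type peak to produce a corrected value. The substitution might send phosphorylation to other sites, so the mutant does not reveal the off-site share in wild type.

She has no need to discard the antibody, because a routine folding check works whichever tyrosine it sees. She should order the cartridges, keep D287N on every run and export signal found in wild type but absent from D287N under the heading "Tyrosine autophosphorylation".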